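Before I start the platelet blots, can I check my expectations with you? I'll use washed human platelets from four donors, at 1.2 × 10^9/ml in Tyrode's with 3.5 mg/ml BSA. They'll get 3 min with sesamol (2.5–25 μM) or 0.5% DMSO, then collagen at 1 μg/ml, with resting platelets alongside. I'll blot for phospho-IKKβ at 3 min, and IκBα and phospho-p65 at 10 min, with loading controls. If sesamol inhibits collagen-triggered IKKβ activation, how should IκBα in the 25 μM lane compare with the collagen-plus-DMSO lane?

Active IKKβ phosphorylates IκBα and marks it for degradation, so total IκBα should move in the opposite direction to your phospho signals. Collagen plus DMSO should raise phospho-IKKβ at 3 min and leave less IκBα at 10 min than in resting platelets. Blocking IKKβ activation would spare that protein.

Could resynthesis refill the collagen lane and hide the difference? In nucleated cells, NF-κB switches the IκBα gene back on, but that takes roughly half an hour or more. Platelets have no nucleus, and their limited translation should add very little in 10 min. The band will therefore reflect how much of the starting pool survives, and the vehicle lane accounts for any effect of DMSO.

So IκBα should be stronger in the 25 μM sesamol lane than in the collagen-plus-DMSO lane, after normalising to the loading control within each donor. It should approach the resting level if inhibition is nearly complete, or fall between the two if it is partial, with phospho-IKKβ and phospho-p65 both reduced.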